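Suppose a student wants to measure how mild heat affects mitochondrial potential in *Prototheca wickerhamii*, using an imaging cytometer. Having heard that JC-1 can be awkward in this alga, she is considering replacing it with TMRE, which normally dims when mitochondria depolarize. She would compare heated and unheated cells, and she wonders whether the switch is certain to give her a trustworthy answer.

**What could go wrong if she kept JC-1?**

Depolarization could be misread as hyperpolarization. In conventional flow cytometry of one strain, the uncoupler CCCP can raise the red/green ratio, for unknown reasons. Her instrument may share that risk.

**Is TMRE sure to work?**

No. Another probe is worth trying, but it is unproven in *Prototheca*.

**What should she do?**

She should include vehicle and CCCP in every run, and read TMRE conventionally only if CCCP clearly dims it and heated cells are intact. Otherwise, she should report at most a possible mitochondrial perturbation of unknown direction, without inverting the scale.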